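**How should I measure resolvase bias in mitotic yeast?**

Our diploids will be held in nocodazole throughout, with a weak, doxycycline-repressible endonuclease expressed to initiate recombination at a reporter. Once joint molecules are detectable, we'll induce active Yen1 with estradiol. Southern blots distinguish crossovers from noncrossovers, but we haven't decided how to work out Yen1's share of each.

**Best answer**

Unequal growth of recombinants is the familiar concern, but your cells won't be dividing.

They will, however, be starting new repair events while you measure. When precursors keep arriving, an introduced enzyme can take over work that would have been done without it, and a comparison with untreated cells misses that part of its output.

Your endonuclease will keep cutting intact reporters, and mitotic repair mostly gives noncrossovers, so I suspect you would undercount those and infer a false crossover preference. That happens in meiotic ndt80Δ cells, where breaks also continue, probably because Yen1 cuts intermediates destined to be noncrossovers.

Separate the supply from the measurement. Let joint molecules form, add doxycycline, and use a pilot to find when breaks fade and both products stop rising. Check that junctions survive the wait, since mitotic ones may be cleared too quickly for this approach. If enough remain, sample, induce Yen1, and divide the crossovers gained from that moment by the noncrossovers gained.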